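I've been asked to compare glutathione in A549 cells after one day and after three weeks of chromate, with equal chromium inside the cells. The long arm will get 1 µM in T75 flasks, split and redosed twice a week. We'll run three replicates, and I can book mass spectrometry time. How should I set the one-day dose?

Any calculation from initial uptake would treat long-exposed cells as though they were meeting the stuff for the first time. Yet a familiar challenge often registers less than a new one. Poorly coordinated mice can keep up with normal mice on a rotating rod after earlier sessions, possibly through practice, so a first session is a bad guide to later ones.

My three-week cells are the experienced group. If I assume that trapped chromium builds to twice its first-day level, I could overload the short arm about sixfold and call the difference an effect of time.

The mice can't tell me what chromium does. The thin evidence for A549 says it can settle at about a third of the 24 h level, even with fresh doses and less growth. Whether density, depletion or adaptation is responsible remains open.

So I'll start with the long arm and measure it at one and two weeks, fixing density, medium volume and time since dosing. Once it's level, I'll run 0.1, 0.2, 0.35, 0.5 and 1 µM for 24 h at that density, interpolate, and verify the match in sister flasks at final harvest.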